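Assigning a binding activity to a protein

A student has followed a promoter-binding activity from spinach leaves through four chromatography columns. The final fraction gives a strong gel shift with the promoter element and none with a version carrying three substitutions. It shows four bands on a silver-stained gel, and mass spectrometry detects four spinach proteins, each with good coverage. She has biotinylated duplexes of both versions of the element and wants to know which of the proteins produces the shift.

Split the fraction between wild-type and mutant DNA beads, bind once, and compare the eluates.

That design runs into trouble with extracts and partly purified fractions. There, hundreds of nonspecific binders can bury the factor, and the little that sticks to mutant beads can get it struck from the list. The remedy is to preclear each half on one bead type and move its supernatant to fresh beads of the other type. This fraction, however, contains only four detectable proteins. The columns have already removed the crowd, and every candidate can be followed individually. A second binding round would only cost time and material.

The procedure is as follows.

1. Load two portions of streptavidin beads with equal amounts of wild-type or mutant duplex.
2. Bring the fraction to gel-shift salt conditions. Titrate poly(dI-dC) by gel shift and add an amount that leaves the specific complex intact. So pure a fraction will need little.
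3. Save some input, divide the rest equally between the beads, and mix for about an hour in the cold.
4. Keep the supernatants, wash both sets of beads identically, and elute with salt steps up to about 1 M KCl.
5. Assay the input, supernatants and eluates by gel shift at matched final salt. Activity should leave the wild-type supernatant and appear in the corresponding eluate.
6. Run the same samples on a silver-stained gel, and identify by mass spectrometry the bands that travel with the activity. Judge by relative amount, since a trace on mutant beads does not disqualify a protein.

Finally, translate the enriched candidates in vitro and test them singly and together, because a subunit may be inactive alone. The right protein or combination should reproduce the native shift and its competition pattern, and antibodies against it should supershift the native complex.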